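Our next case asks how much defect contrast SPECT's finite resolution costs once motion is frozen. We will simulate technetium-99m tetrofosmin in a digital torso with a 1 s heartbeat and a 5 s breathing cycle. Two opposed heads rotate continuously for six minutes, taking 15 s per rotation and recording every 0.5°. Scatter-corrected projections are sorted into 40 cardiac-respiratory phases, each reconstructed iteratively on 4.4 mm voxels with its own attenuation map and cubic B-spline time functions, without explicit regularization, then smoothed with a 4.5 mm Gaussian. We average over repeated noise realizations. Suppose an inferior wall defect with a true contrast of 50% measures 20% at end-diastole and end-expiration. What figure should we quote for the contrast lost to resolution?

The apparent loss is 30 percentage points, or 60% of the true contrast, but I need to know what each phase actually sees before blaming resolution. Six minutes gives 24 rotations, and sampling every 0.5° sounds ample. However, one 15 s rotation contains exactly three breaths and fifteen heartbeats, so every phase returns at the same angles on every rotation.

Assuming eight cardiac by five respiratory bins, a phase lasts 0.125 s and recurs every 5 s. At 24° per second, it covers 3° arcs spaced 120° apart. The opposed head supplies the reverse views, leaving only three independent directions, 60° apart. That is roughly 9° out of 180°, whereas I would want dozens of well-spread views. Different binning changes the details but not the locking.

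Further rotations add counts without adding angles. The B-splines cannot supply missing views, and averaging noise realizations leaves the same streaks and distortion in place. These could easily smear normal wall or nearby liver activity into an inferior defect.

Blur matters too, since a typical system resolution of roughly 10 to 15 mm is comparable to the wall thickness and outweighs the 4.5 mm filter. Both effects could be large, and this measurement cannot separate them.

I would therefore quote no resolution figure from this run, because the 30 points include severe angular undersampling. I would simulate the torso frozen at end-diastole and end-expiration with full angular coverage, reconstruct to convergence with the same voxels and filter, and quote 50% minus that contrast. For the gated study, a rotation period of about 15.125 s would shift the views by 3° per turn and fill the gaps over the scan.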